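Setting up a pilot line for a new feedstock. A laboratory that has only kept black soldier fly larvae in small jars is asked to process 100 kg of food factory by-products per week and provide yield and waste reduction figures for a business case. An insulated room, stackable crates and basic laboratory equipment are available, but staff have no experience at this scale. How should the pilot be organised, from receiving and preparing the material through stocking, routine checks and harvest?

Run one weekly batch of ten 60 × 40 cm crates, each taking 10 kg of feed and about 10,000 five-day-old larvae. Growth takes 10 to 14 days, so allow 30 crates including spares. Buy in larvae initially, and practise with three crates first.

Weigh each delivery, remove packaging and sample for dry matter. Grind to below 5 mm, adjust to about 70% moisture with water or bran, and use within a day or refrigerate. Dose larvae by weight after counting three weighed subsamples. Feed in two or three portions, keeping the bed around 5 cm deep.

Hold the room at 27°C and 60% humidity, with extraction and gaps between crates, because they heat up far more than jars. Check moisture and the temperature at the centre of each bed daily from setup, since some feeds heat within the first few days and others only as the larvae grow. Weigh 50 larvae twice weekly. If a bed passes about 40°C and larvae crowd the edges, increase airflow and split the crate. If wet larvae climb out, add bran.

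Harvest when growth levels off or the first dark prepupae appear. Stop feeding two or three days beforehand so the residue passes a 3 to 5 mm sieve. Weigh larvae and residue, and dry samples of both.

Report yield and waste reduction on fresh and dry bases over at least four stable batches, counting any bran as input. Provisionally expect 10 to 20 kg of larvae weekly. Log labour and electricity too, since they often decide the business case.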